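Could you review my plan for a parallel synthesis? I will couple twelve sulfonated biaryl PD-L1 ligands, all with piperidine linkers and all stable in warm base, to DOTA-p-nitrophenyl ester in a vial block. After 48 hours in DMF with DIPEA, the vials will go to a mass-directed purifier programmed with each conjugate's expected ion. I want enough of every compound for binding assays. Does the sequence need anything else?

Your collector triggers only on the expected ion, so it will send conjugate bearing one to three extra p-nitrophenyl groups to waste. This reagent can leave such adducts, and heat clears them, probably by regenerating product.

When the amines are consumed, screen each vial by LC-MS for neutral masses 121.02, 242.04 and 363.06 above its conjugate. Stir positive vials at 70 °C for 3 hours, before any evaporation or acid, and recheck for product growth and adduct loss. Heating is workable, though not demonstrably better than purifying straight away. Add that step, then load the purifier.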